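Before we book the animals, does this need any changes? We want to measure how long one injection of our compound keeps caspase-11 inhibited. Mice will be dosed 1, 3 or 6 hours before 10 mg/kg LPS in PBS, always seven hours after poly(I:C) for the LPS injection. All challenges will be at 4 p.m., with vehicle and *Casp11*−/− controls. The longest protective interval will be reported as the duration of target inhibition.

Daily rhythms in LPS sensitivity often trouble a time course, but your fixed challenge hour deals with them.

What catches my attention is that a distant consequence is standing in for the activity of a single enzyme. Such a proxy stays switched off for as long as anything essential to it is blocked. A control lacking the enzyme confirms that it is on the list of essentials, without telling you how long the list is.

At 10 mg/kg, the list can include TLR4. If your compound or a lingering metabolite suppresses that receptor, mice could remain protected after caspase-11 has recovered, or without its ever being inhibited. You would overestimate the duration and space future doses too widely.

I would change the challenge first. Poly(I:C) bypasses TLR4 for inducing caspase-11, but bypassing it for lethality also takes enough LPS. Try doses around 25 mg/kg in PBS in primed wild-type, *Tlr4*−/− and *Casp11*−/− mice, since your colony and lot may shift the threshold. Follow them beyond 48 hours, and select the lowest dose at which the *Tlr4*−/− mice dependably reach humane endpoints while the *Casp11*−/− mice keep some benefit. That may mean only 20–30% survival, so size the groups from pilot survival times and resist easing the dose. Then run your time course, and confirm the longest protective interval against vehicle in *Tlr4*−/− mice.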